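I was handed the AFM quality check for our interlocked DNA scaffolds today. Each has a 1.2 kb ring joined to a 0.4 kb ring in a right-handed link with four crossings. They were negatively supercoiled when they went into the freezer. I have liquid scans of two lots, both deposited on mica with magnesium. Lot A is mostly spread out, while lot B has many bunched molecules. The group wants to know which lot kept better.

Passing B because it looks compact could mean keeping the nicked lot. Magnesium deposition removes most plectonemic crossings from small DNA, so A may be intact. Right-handed linking also encourages a positive loop in the large ring, which bunches nicked molecules but is resisted by negative supercoiling.

I'll image supercoiled and nicked unlinked plasmids in the same buffer. If few plectonemes survive, B becomes my suspect. Since this reversal is known for just one geometry, I'll also nick some A and see whether clustering rises, counting the untraceable molecules too.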